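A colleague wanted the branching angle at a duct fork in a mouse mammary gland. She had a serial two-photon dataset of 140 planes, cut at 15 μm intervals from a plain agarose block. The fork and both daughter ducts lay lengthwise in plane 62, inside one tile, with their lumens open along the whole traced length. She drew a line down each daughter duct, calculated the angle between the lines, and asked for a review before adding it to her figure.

Her approach is sound. Angles from block-face stacks become doubtful when they depend on positions recorded after different cuts. Small lateral shifts can then accumulate to a few hundred microns, shearing the volume and making an upright structure appear tilted. Measuring such a structure calls for an independent reference, such as embedded spherical beads whose centres reveal each plane's offset.

Here, every point comes from one tile of plane 62. No cut or stitching seam separates the points. Whatever offset that plane has is shared by all of them and cancels when one coordinate is subtracted from another. She can finish the measurement in the ordinary way.

1. Open the original plane and convert pixels to microns using the x and y calibration, since unequal pixel dimensions would distort the angle.
2. Mark the branch point where the centre lines of the two lumens meet.
3. Place several points along the middle of each daughter duct. Use the same distance from the fork for both, because ducts curve and the chosen length affects the answer.
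4. Fit a straight line to each set of points, and take direction vectors u and v pointing away from the fork.
5. Calculate the branching angle as θ = arccos[(u · v)/(|u||v|)].
6. Repeat the tracing without looking at the first lines, and use the spread to judge how precisely the angle should be quoted.
7. Record the plane, tile and traced length in the figure legend, and show the fitted lines on the image.

The lumens stay open along both traces, which supports treating the ducts as lying in the image plane. Embedding another gland with beads or realigning this stack would add nothing to this measurement. The angle can go into her figure as a description of that fork.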